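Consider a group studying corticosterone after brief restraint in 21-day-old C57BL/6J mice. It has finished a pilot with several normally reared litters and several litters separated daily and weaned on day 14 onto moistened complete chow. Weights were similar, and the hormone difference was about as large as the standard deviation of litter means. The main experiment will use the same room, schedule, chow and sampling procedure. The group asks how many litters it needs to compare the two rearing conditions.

An earlier effect size becomes misleading when the weaning diet changes. Low-protein, vitamin-free recovery gel can stunt growth and raise resting corticosterone, and that rise may disappear on chow. Here, however, the pilot pups ate the same complete chow that the main cohort will eat. No gel effect is being carried over, so the ordinary calculation from the pilot is appropriate.

First, average the corticosterone values within each litter. Littermates share a dam and a cage, which makes the litter the experimental unit. Sample the sexes in the same proportions in both groups.

Second, subtract the mean of the control litters from the mean of the separated litters, and pool the standard deviation of litter means from the two groups.

Third, calculate litters per group as approximately 16 × (SD/difference)², which gives 80% power at two-sided α = 0.05. With a difference equal to one standard deviation, the answer is about 16 litters per group.

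Fourth, allow for the usual imprecision of a small pilot. If a difference of 0.8 standard deviations would still matter, planning for it requires about 25 litters per group. Choose the target before starting, and breed enough dams to cover failed pregnancies and lost litters.

Fifth, assign litters at random and run the procedure as piloted. Keep restraint duration, sampling delay and time of day consistent, and spread both groups across assay plates. Continue routine weighing under the agreed humane endpoints.

Finally, compare litter means with a two-sample t test and report the difference with its confidence interval. The result describes separation and early weaning together, which is the comparison the group asked about. There is no need to add a gel group, repeat the pilot or adjust the estimate for diet.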